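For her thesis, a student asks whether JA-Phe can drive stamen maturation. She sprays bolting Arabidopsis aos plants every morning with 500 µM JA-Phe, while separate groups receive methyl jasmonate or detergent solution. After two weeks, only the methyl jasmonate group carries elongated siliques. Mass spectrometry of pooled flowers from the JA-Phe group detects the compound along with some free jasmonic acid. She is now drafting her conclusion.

**1. Can she conclude that JA-Phe is inactive?**

No. A spray of JA-Ile, the genuine hormone, would be expected to look just as negative. Methyl jasmonate is volatile and rescues dependably, whereas free jasmonic acid does so poorly and JA-Ile hardly at all. Her positive control establishes only that the plants can respond.

**2. Doesn't the mass spectrometry prove that the compound arrived?**

It shows presence somewhere in or on the flowers. What matters is exposure of the anthers during their responsive stage in unopened buds. Even a wild-type amount of JA-Ile in whole flowers can accompany sterility. A barrier to entry is the likely explanation, though it has not been demonstrated.

**3. What would make a negative meaningful?**

Identically delivered JA-Ile must restore fertility repeatedly. She should add a 500 µM JA-Ile group of at least six plants and, if it fails, explore untested alternatives such as dosing inside buds. Once JA-Ile works, she can rerun JA-Phe beside all three controls. Continued sterility would then mean that JA-Phe is less active or less well delivered.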